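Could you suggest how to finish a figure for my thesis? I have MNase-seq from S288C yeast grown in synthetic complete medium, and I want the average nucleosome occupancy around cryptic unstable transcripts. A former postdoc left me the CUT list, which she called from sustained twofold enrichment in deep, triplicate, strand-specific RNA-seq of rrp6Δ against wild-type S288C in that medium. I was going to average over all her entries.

Go ahead and use them all. An inherited list causes trouble when it comes from a less sensitive assay or different conditions, so that some entries may not accumulate without Rrp6 in your cells. Those entries can lend the average features that CUTs lack. Your colleague selected hers for that very response, with sensitive, replicated data from your strain and medium, so membership is already established.

Normalise your MNase coverage for library size. Orient each CUT by strand, extract unscaled 500 bp windows centred on its start and its end, and take the mean at every position. Treat protein-coding genes and stable noncoding transcripts the same way, and put them on the same axes.

You can read the resulting curve as the CUT profile. If it has a dip, check whether adjacent genes or MNase sequence preference could explain it. Compare her boundaries with independently mapped ends too, since RNA-seq locates termination only roughly. If the 3′ curve is level, say that it shows no well-defined depleted region.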